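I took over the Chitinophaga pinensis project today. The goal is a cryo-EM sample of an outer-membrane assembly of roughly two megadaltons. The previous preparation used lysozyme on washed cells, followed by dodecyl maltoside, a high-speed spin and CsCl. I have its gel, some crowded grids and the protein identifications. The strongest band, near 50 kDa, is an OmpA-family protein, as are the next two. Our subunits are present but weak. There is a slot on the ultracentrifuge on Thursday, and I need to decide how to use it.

My first thought was another gradient, but why are such small proteins pelleting at all? All three have a domain that binds peptidoglycan. If lysozyme had poor access in whole cells, leftover wall could be holding them in large particles, and those would probably band with our assembly again. Successful lysis tells me little about how much wall survived.

So I need to move the digestion. I will lyse in 1% dodecyl maltoside, clarify, and spin at 140,000 × g for 40 minutes. That pellet should contain the wall fragments, now exposed and concentrated. I will resuspend it in 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA and protease inhibitors, with 0.5 mg/mL lysozyme, for 15 minutes at 37 °C. Then I must spin again, since that is what removes the freed proteins before CsCl.

The wall explanation is only an inference, so half the cells will get the old treatment. I will look for OmpA-family proteins moving into the second supernatant and confirm the remaining bands by mass spectrometry.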